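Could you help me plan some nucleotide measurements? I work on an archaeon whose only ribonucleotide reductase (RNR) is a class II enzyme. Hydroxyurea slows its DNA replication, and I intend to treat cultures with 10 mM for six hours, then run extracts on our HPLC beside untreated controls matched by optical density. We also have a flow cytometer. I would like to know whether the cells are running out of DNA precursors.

The usual approach is to compare dNTPs per unit of biomass and call any drop starvation. Its flaw is that dead cells lose their nucleotides but still count as biomass, so killing alone can produce that drop.

Start by predicting supply and demand separately. Hydroxyurea may spare your class II RNR, and if synthesis continues while replication slows, unused dNTPs should build up. For *Sulfolobus*, a rough guide is two to three times more dATP, dGTP and dTTP relative to total NTPs, with dCTP down by as much as half. The evidence is thin, results differ between labs, and reduced consumption is an untested explanation, so check the pattern in your organism.

1. Use several doses and times, including the mildest treatment that slows replication.
2. Measure viability, intact cell number and DNA content for each. A pileup in early S phase can itself change average pools.
3. Filter equal cell numbers into ice-cold 10% trichloroacetic acid with 15 mM MgCl₂. About 3 × 10¹⁰ cells is enough for *Sulfolobus*.
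4. Quantify all four dNTPs and all four NTPs in every extract.
5. Compare summed NTPs per intact cell between treated and control cultures. This decides the analysis, because rising NTPs push dNTP/NTP ratios down and falling NTPs push them up.
6. If that value is steady, calculate R = (dNTP/ΣNTP, treated) ÷ (dNTP/ΣNTP, untreated) for each dNTP. If it shifts either way, compare dNTPs per intact cell. Report absolute amounts in both cases.
7. Read the four results together. Increases in most argue against general starvation, while several marked decreases suggest restricted supply. One modest decrease might affect fork speed, but it does not establish RNR inhibition.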